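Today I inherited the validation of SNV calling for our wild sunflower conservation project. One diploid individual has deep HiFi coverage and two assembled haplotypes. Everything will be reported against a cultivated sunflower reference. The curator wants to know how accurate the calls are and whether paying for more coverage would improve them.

These reads sample the whole wild genome, including stretches the cultivar never had. The aligner can place those on similar repeats with high confidence, yielding clusters of false SNVs. A mask only controls where I score, and deeper sequencing can strengthen the false evidence. Even a diploid can lose more accuracy this way than polyploidy would cost.

I will align both haplotypes with minimap2, using asm20 if divergence is high, keep regions that are one-to-one in both, and check the truth variants against read k-mers. Then I will score diploid HaplotypeCaller calls for precision, recall and F1.

I expect minimap2 to beat Winnowmap2, although they are level on human data. That is an extrapolation to sunflower, and my truth set could flatter minimap2, so both get run.

The deciding check uses reads simulated from the assembly at 10-fold and 30-fold depth. I will compare the full sets with subsets whose reads derive more than half their bases from one-to-one regions. If subsetting rescues precision and removes a depth penalty, I will benchmark a closer reference before recommending more sequencing.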